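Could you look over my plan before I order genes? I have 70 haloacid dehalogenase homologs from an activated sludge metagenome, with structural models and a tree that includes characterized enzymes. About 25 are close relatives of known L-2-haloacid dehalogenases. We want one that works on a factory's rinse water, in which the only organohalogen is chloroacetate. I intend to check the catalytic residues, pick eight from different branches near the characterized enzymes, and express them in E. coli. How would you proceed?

Go ahead and choose your eight by homology, intact catalytic residues, and diversity.

That approach becomes unreliable when the goal is to find which members of this family break a carbon-fluorine bond. Defluorination depends partly on residues outside the active site, including the C-terminus, and neither clades nor simulated pocket compactness separate the enzymes that can do it. A classifier trained on full-length assayed sequences is then a better-supported, though lightly validated, guide. Your water contains only chloroacetate, however. Dechlorination is the ordinary activity of the enzymes your candidates resemble, so you have no need to predict fluorine specificity.

1. Align the 25 close relatives with characterized enzymes known to accept chloroacetate. Remove fragments and check doubtful start sites, since metagenomic gene calls can be incomplete.
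2. Confirm that each retains the aspartate nucleophile and the other conserved catalytic and substrate-binding residues. Use your models to resolve ambiguous parts of the alignment.
3. Pick eight complete genes across the branches, avoiding nearly identical copies. Variety improves your chance of finding one that expresses well and tolerates the water.
4. Express them beside a known dechlorinating enzyme and an empty vector. Check for soluble protein on a gel so that you can recognize expression failures.
5. Incubate desalted extracts with chloroacetate in a chloride-free buffer, including a blank without enzyme. Follow chloride release over time and subtract the background.
6. Purify the best performers and confirm chloroacetate loss and chloride formation by ion chromatography. Compare initial rates per amount of protein.
7. Repeat in the actual rinse water at its working pH and temperature. If background chloride is high, follow substrate loss or glycolate formation.

Take forward the enzyme that combines a useful rate with lasting activity in that water.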